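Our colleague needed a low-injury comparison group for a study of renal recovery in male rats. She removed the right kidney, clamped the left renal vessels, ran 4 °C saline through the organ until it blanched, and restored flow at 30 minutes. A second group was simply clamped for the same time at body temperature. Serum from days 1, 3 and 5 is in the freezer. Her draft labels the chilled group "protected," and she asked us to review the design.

Replace the saline with a preservation solution, such as histidine-tryptophan-ketoglutarate (HTK), at 4 °C, and drop the "protected" label. Half an hour warm and blood-filled is a mild insult, whereas a cold saline flush can cause worse injury that persists through day 5. The benefit of cooling depends on the fluid: saline does similar harm at 4 and 15 °C, while HTK does less, especially at 4 °C. Results vary between laboratories, so she should check by assaying creatinine in her stored serum, then comparing both fluids with clamping alone under matched ischemia times.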